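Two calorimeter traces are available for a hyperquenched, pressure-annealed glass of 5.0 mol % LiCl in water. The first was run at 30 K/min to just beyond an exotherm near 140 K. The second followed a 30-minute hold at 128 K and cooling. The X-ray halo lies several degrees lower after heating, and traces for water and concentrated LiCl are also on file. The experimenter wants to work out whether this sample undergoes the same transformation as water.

At 5.0 mol %, this glass lies where water-like behavior fades. Both polyamorphism and simple relaxation release heat and shift the halo, so neither signal decides.

Two distinct glasses should soften at different temperatures, whereas one relaxing glass should soften at the same temperature twice. Therefore, magnify the first scan. A separate transition near 120 K supports polyamorphism. One large step near 140 K in both scans, matching concentrated LiCl, indicates relaxation. The rescan alone cannot distinguish them.

Require agreement from diffraction every 2 K. Because laboratories report differing results, check neighboring concentrations too.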